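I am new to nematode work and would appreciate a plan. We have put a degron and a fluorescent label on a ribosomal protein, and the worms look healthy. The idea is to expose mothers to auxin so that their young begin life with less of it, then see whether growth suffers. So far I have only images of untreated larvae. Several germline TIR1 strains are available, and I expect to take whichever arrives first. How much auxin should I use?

Pick the driver first, and make it *sun-1p*, whose activity spans the germline and early embryo. Germline lines are not equivalent: *gld-1p* may give you normal hatchlings even on 1 mM auxin. Once your strain is homozygous, start with 250 µM IAA for 24 hours from L4. This advice rests on RPS-26 alone, so compare your own hatchlings' fluorescence per area with untreated controls. A fall of roughly a tenth is enough to slow growth. Look during the first six hours or so, as both protein and growth rebound within L1.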